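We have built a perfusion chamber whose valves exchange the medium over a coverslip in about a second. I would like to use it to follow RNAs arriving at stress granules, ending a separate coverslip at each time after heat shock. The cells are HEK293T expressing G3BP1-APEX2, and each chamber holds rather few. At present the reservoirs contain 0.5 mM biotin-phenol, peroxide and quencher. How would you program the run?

Change the first reservoir to 5 mM biotin-aniline. Fast valves sharpen your timing, but 0.5 mM probe will still recover little RNA from a coverslip. The concentrated aniline probe supports brief pulses without evident blurring of location, whereas equally concentrated biotin-phenol adds substantial off-target RNA.

Preload for 30 minutes at 37°C and keep probe present, matching total exposure across coverslips. At each endpoint, deliver 1 mM peroxide in probe medium for 10 seconds. Follow with three flushes of 10 mM ascorbate, 10 mM azide and 5 mM Trolox, then lyse immediately for extraction, DNase treatment and streptavidin enrichment. The probe itself has little effect on survival, but check that it leaves granule formation unchanged.

Performance under flow and heat shock is unproven. Pilot both 0.5 and 5 mM biotin-aniline, and proceed with the latter if RT-qPCR shows more of a known granule RNA with no drop in its recovery relative to XIST.

Finally, put cytosolic APEX2 cells through the same program at every time point, since granules are open to their surroundings.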